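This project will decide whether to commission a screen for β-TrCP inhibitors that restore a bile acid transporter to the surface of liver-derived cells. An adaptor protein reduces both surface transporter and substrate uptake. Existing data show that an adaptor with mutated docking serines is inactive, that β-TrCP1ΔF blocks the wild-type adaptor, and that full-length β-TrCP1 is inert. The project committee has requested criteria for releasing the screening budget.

Funding will depend on validating the endogenous ligase as the target. Both existing perturbations disable the same docking site and could exclude a different partner. Even with the inert control, they establish only motif dependence.

**Primary comparison.** We will test empty vector, wild-type adaptor and mutant adaptor in parental cells, verified β-TrCP1/2 double knockouts and knockouts with receptor restored. Within each background, we will calculate R = uptake with adaptor / uptake with vector. Surface and total transporter will be analyzed separately.

**Decision.** The screen will proceed if knockout moves wild-type R to the mutant's value and add-back reverses the change. A remaining gap will support a ligase-independent motif function and prompt a review of the target.

**Interim data.** Activity surviving siRNA will not cancel the screen, because residual ligase may suffice.

**Uncertainty.** The precedent is narrow and disputed. Tetherin antagonism by HIV-1 Vpu can withstand knockdown yet lose almost all its motif-dependent component on knockout. Validation will therefore use the actual screening line.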